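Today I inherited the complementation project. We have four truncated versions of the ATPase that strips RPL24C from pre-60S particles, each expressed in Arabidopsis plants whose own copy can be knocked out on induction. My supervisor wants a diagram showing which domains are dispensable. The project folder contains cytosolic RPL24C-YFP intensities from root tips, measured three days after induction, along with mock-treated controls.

I cannot call a truncation functional just because RPL24C-YFP fails to build up. In Arabidopsis it is already abundant in the cytosol and dims there when release stops, even as more RPL24C stays on particles. A dead enzyme could pass as a rescue, and my diagram would label an essential domain dispensable.

I will use YFP-NOG1-1, which is normally nucleolar and is thought to leave particles only after RPL24C. Increased background-subtracted cytosolic signal over mock will flag failed rescue. I will draw the diagram once mass spectrometry of cytosolic 60S fractions confirms which truncations leave RPL24C bound.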